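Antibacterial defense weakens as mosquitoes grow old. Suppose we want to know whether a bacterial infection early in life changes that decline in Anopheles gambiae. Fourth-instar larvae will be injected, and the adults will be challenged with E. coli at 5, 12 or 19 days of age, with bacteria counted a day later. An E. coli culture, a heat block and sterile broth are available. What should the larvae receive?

Give the main group live E. coli. In this species, that lowers young adults' bacterial loads after challenge by roughly 60–80%, and even undegradable microspheres lower them by about 60%. Heat-killed E. coli does almost nothing, a failure known for one colony, dose and heating protocol. An aging experiment built on heated cells could therefore start with no effect to follow. At each age, compare the live group with untreated and broth-injected controls of the same sex, and include heated cells only as an additional comparison.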